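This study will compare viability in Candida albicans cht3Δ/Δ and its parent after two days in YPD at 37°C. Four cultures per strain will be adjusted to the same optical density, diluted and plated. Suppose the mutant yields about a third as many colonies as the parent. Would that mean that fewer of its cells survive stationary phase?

Measure cells per particle before interpreting any colony deficit as death. This mutant clusters in YPD, and at 37°C the clusters persist into stationary phase. Each gives one colony, so threefold more cells per particle could explain the whole supposed result.

We will score a few hundred particles per culture, blind, and multiply colony counts by that culture's mean cells per particle, m. Because one survivor can found a cluster's colony, this corrects cell numbers without showing that every cell is alive.

If the mutant clusters, we will try Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, w/v) for a countable reference, since it shows no evident separation defect there at 30°C. Both strains will grow at 30°C for 24 hours, then 14 hours after restreaking, before collection, washing and resuspension in PBS. We will rescore them beside identically washed 30°C YPD cultures, expecting the broth mutant to cluster, and correct for any remaining clusters.

Those plates address counting only. We will claim poorer stationary-phase survival only if viability staining of individual cells in the original cultures supports it.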